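An electrophysiologist might naturally assume that a mutation which abolishes a drug's effect has removed its binding site. Yet certain mutations that stop amiloride shifting desensitisation in the acid-sensing channel ASIC3 also alter desensitisation without any drug. They may have damaged the machinery that responds. An edit aimed at one property can spoil another, and the readout won't say which.

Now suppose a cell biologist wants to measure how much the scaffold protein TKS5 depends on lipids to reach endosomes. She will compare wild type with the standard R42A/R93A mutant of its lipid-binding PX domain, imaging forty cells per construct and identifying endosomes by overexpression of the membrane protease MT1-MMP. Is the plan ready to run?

She too is reading a lost response as one lost contact, although shared structures can fail in several ways at once. Lipid binding corresponds to drug binding, and the unintended casualty is association with MT1-MMP. Her mutant will leave the endosomes, exaggerating their lipids' importance.

The plan needs the single mutants. R42A loses detectable lipid binding while largely keeping association and recruitment, whereas R93A largely keeps lipid binding and loses the other two. She should test both on lipid strips and by co-immunoprecipitation with MT1-MMP, then estimate the lipid contribution from the endosomal intensity of R42A.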